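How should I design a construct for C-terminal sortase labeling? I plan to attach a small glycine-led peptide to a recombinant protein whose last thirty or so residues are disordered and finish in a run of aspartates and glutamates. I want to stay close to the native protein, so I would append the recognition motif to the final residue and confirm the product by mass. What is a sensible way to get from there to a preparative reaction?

Measure how well that junction converts before scaling up, because a disordered tail can still ligate slowly. With the motif directly after the five acidic residues ending the villin 4 disordered region, the reaction is unfinished at four hours. Your tail makes that a risk worth checking.

Set up a small reaction with your actual peptide at its intended concentration. At 30 minutes and four hours, estimate the product fraction by intact mass spectrometry. Merely finding the product mass won't tell you how much substrate remains.

If conversion falls short, first try a spacer just before the motif, running it beside the direct fusion. For villin, one glycine gives over 90% within four hours, and a ten-residue linker (two repeats of four glycines and a serine) gives completion within 30 minutes. Those times apply to heptamutant sortase with a 200-fold excess of triglycine at room temperature. If even the long linker brings no gain, examine your enzyme, partner and conditions.

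Keep the direct fusion if it converts well enough. Otherwise, since you want a nearly native protein, start with one glycine.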